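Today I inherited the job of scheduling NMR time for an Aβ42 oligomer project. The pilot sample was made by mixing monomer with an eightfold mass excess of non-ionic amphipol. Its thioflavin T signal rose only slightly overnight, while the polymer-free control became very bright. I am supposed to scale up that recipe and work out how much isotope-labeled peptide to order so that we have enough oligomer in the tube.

The order depends on the soluble yield, and this pilot hasn't measured it. Aβ42 that meets amphipol as monomer can become heavily fibrillar while staying dim, perhaps because polymer blocks the grooves where the dye binds. Fibrils would be largely invisible in solution NMR, so I could waste the whole labeled batch. That behavior is documented only qualitatively and under narrow conditions, so I'll test our recipe with unlabeled peptide.

1. I'll repeat the pilot and its control alongside a different preparation, in which I form oligomers in dodecyl phosphocholine, add amphipol, and then remove detergent with adsorbent beads. That order can keep fibrils away, but fluorescence will hardly distinguish it from ours.

2. The deciding check is negative-stain electron microscopy of all three at the same time, after the control has fibrillated. My starting conditions are about 15 μM peptide, one minute on glow-discharged carbon grids and 0.75% uranyl formate. I'll survey several fields for fibrils and attached particles.

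3. Amphipol alone gets a grid too, because spheres of about 5 nm could be empty polymer. If I image the detergent intermediate, dilution during staining may distort it.

4. Abundant fibrils will disqualify a recipe however low its signal. A preparation without them goes on to size exclusion chromatography and limited proteolysis to establish which soluble species it holds.

5. I'll spin down aggregates and measure peptide without dye. The sedimented fraction is 1 − (supernatant concentration / total concentration). I could also add amphipol to mature fibrils and watch for a signal drop, although seeing none wouldn't rule out coating as they grow.

Then I can divide the peptide mass needed in the NMR tube by the fraction recovered as verified oligomer to get the amount to buy. Until then, the order waits, and the pilot is recorded only as showing reduced fluorescence.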